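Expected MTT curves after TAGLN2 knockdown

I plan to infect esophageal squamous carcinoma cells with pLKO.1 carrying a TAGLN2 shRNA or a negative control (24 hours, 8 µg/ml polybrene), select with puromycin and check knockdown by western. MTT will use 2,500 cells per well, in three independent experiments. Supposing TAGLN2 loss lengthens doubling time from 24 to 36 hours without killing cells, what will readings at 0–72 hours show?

Your readings will follow cell number provided that the cells reduce MTT at a similar rate per cell, stay in the well when you remove the medium, and remain within the linear range. The assay was developed on cultured mammalian cells and suits adherent, metabolically active carcinoma lines like yours, so the question is whether the knockdown disturbs any of that.

TAGLN2 binds actin, so losing it could alter cell size or attachment, and larger cells can make more formazan. To erase the expected difference at 72 hours, however, each knockdown cell would have to produce twice as much, and nothing here suggests a change that large. A constant difference in signal per cell or initial attachment would also appear in your first reading and cancel when you normalize each curve to it.

Crowding could flatten the control curve. Starting from 2,500 cells, three doublings give 20,000, which is generally still subconfluent and within the usable range in a 96-well plate. A particularly large, flat line might slow slightly on the last day, but that would only trim the gap. Both arms also go through the same infection and selection, so those steps should not separate them.

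You should therefore see two rising curves that start together and progressively diverge. Relative to time zero, taken after attachment, blank-subtracted control absorbance should be about 1, 2, 4 and 8 at 0, 24, 48 and 72 hours, while the knockdown gives about 1, 1.6, 2.5 and 4. That puts the knockdown at roughly 79%, 63% and 50% of control on the three days. A short lag after plating would lower both curves and narrow the gap a little, but your plan should show the slower growth clearly, with the knockdown signal continuing to rise throughout.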